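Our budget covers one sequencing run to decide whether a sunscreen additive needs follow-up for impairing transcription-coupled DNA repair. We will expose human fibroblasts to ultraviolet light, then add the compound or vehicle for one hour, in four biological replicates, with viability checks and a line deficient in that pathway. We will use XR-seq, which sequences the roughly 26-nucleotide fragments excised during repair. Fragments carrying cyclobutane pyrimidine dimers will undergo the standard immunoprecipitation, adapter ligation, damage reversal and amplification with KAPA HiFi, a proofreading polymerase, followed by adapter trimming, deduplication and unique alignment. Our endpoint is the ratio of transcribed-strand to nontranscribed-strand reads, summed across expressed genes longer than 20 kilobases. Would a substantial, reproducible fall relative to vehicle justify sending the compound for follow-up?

The reads you count represent excised, dimer-containing fragments present at one hour. Their abundance reflects excision, subsequent degradation and recovery into the library. A compound that changed overall degradation or recovery would affect fragments from both strands similarly, so that effect should largely cancel in your ratio.

Sequence bias deserves a look because the two strands differ in thymine content, and neither ligation nor amplification is perfectly even. However, you are comparing the same genes with the same chemistry, so a fixed bias multiplies both ratios equally. The dimers are reversed before amplification, which removes the obstacle for a proofreading polymerase. Unique alignment of short reads also excludes the same regions in both groups, and summing across long genes should provide ample counts.

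A sunscreen additive could obviously reduce the initial damage by absorbing ultraviolet light, but yours arrives after irradiation, so both groups receive the same dose. General toxicity has only an hour to develop, and your viability checks would help expose it.

That leaves whether strand asymmetry really reflects transcription-coupled repair. RNA polymerase II stalls at dimers in the template strand and recruits repair there, while global repair removes these lesions slowly from both strands. At one hour, the transcribed-strand excess is therefore strongly dependent on the coupled pathway, and your deficient line shows what losing it looks like. Faster global repair could lower the ratio, but halving it from five to 2.5 would require nearly tripling that activity within the hour, which is much less plausible. Inhibiting transcription could lower it too, but that would itself reduce coupled repair and merit investigation. You are only deciding whether to look further, so the mechanism need not be settled yet.

Yes, a substantial, reproducible fall relative to vehicle, with viable cells and the deficient line behaving as expected, would justify follow-up. I am confident that the design supports that decision, and you should go ahead as planned.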